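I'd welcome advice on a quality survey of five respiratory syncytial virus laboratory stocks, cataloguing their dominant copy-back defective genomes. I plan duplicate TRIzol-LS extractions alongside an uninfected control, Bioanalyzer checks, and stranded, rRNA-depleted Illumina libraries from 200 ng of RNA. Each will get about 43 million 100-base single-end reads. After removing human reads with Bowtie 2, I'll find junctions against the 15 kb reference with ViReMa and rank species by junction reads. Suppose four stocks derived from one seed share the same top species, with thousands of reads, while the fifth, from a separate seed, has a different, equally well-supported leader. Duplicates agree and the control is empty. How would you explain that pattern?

Your ranking depends on ViReMa recognising junction reads, so I would first consider whether it could invent or miss a leader. Alignment settings can shift breakpoints by a few bases and lose junctions near read ends, but 100-base reads give an abundant junction many chances to be found. Such effects mainly disturb rare species or near ties. A systematic software artefact should also favour the same junction in all five stocks, provided they match the reference comparably.

Template switching during library preparation could create false junctions that your uninfected control would not reveal. However, it is unlikely to yield thousands of reads at one junction, agree between extractions and track seed history.

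The likeliest explanation is inheritance from the seeds. The shared seed probably already carried that copy-back, which was propagated with the full-length virus into all four stocks, while the fifth lineage generated or inherited a different one. The four matches therefore probably represent one ancestral event and do not establish a recurrent hotspot. You can catalogue these as the dominant species by junction reads, and junction-specific RT-PCR on retained seed would confirm their origin.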